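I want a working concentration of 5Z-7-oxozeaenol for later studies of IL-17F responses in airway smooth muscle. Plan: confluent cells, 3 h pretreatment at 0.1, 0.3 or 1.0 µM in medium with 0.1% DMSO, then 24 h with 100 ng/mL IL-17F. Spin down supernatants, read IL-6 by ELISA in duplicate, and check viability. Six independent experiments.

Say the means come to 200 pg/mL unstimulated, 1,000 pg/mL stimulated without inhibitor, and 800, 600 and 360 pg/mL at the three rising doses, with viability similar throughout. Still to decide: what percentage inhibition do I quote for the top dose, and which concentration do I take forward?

5Z-7-oxozeaenol binds covalently in the ATP site of TAK1, which links the IL-17 receptor complex to NF-κB and MAP kinases. Pretreatment inactivates the kinase before IL-17F arrives, and the ELISA then measures all the IL-6 accumulated over 24 h. That includes basal secretion, so the response available to inhibit is 1,000 − 200 = 800 pg/mL.

Could the DMSO account for some of the fall? It can dampen cytokine production, but generally at higher concentrations than 0.1%. It is also the same at all three doses, so it cannot explain IL-6 dropping from 800 to 360 pg/mL as the drug rises. With the usual 0.1% in the inhibitor-free wells too, any small solvent effect is shared throughout. Similar viability means that cell loss does not explain the fall either.

After subtracting baseline, the induced IL-6 remaining is 600 pg/mL at 0.1 µM, 400 pg/mL at 0.3 µM and 160 pg/mL at 1.0 µM. These correspond to 25%, 50% and 80% inhibition, putting half inhibition at roughly 0.3 µM. The top dose lowers total IL-6 by 64%, but that figure includes secretion that IL-17F did not cause.

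I will quote 80% inhibition of IL-17F-induced IL-6 release at 1.0 µM, calculated as (1,000 − 360)/(1,000 − 200). The confidence interval will come from the six independent experiments, after averaging the duplicates within each.

The concentration to take forward is 1.0 µM, with the same 3 h pretreatment and 0.1% DMSO. It removes most of the response without reducing viability, whereas 0.3 µM would leave half of it intact.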